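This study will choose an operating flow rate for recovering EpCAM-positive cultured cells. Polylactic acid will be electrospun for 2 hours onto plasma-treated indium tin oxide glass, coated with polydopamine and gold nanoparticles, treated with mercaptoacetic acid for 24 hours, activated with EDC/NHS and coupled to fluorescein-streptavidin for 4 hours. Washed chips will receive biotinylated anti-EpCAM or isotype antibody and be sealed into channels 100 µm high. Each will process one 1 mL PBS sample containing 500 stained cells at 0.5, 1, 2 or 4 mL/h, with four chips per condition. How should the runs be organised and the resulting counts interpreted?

Four flow rates, two antibodies and four replicates require 32 chips. Run them in four blocks, each containing all eight conditions in random order from one fabrication batch and cell preparation. Runs will last 120, 60, 30 or 15 minutes, so keep the feed gently mixed, count the input, and use the same wash throughout.

Recovery is captured cells divided by cells loaded. Anti-EpCAM recovery minus isotype recovery at the same flow gives specific capture.

Could poorer recovery at high flow reflect stripped fibres or streptavidin? Assuming a channel at least 2 mm wide, wall shear at 4 mL/h is roughly 0.3 Pa or less. That is far too gentle to be expected to lift a polydopamine-coated mat, and the streptavidin is covalently coupled to linkers anchored on gold, with loose material already washed away. Surface loss is therefore not a credible explanation for a flow trend.

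Specific recovery will probably be highest at 0.5 or 1 mL/h and fall at faster rates, because cells have less time to contact the surface and experience more drag on their first bonds. Isotype capture should stay low. Plot every chip with the mean and confidence interval, remembering that four replicates are unlikely to resolve differences of a few percentage points.

Choose the fastest flow whose specific recovery stays within a preset margin of the best, such as ten percentage points, while isotype capture remains low.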